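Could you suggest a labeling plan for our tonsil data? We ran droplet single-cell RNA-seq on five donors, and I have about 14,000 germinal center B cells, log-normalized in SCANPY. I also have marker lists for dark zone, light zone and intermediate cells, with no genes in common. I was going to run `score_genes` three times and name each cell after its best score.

Markers often occupy the top expression bin, whose range is so wide that its controls match them poorly. Each list, overlapping or not, gets its own offset, and one zone could win everywhere.

Use Adjusted Neighborhood Scoring instead. Pool the donors, sort genes by mean expression, and discard markers among the top 50. For each list, remove its genes from the ranking and give every marker the 100 consecutive genes whose average is closest to its mean. In each cell, average marker expression minus mean control expression, then assign the highest-scoring state.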